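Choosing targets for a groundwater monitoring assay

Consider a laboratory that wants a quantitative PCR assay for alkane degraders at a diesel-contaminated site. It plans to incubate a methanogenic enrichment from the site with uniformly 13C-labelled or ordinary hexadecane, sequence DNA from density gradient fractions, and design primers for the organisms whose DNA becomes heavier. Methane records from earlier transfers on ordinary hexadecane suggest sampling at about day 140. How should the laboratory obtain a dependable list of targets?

The target list depends on the state of the cultures at harvest. An organism's DNA becomes heavy only after it has grown on labelled carbon, and no later analysis can recover a signal that had not yet formed.

A methanogenic enrichment can degrade uniformly 13C-labelled hexadecane many weeks later than ordinary hexadecane, even though ordinary carbon isotope effects are small. Whether the cause lies in the isotope or the preparation is unknown. Sampling everything on day 140 could therefore compare an actively growing community with one still in its lag. Important degraders could be missed, and differences in growth stage could be mistaken for effects of labelling. The finished assay would inherit those errors.

Adding a fixed allowance does not solve this, because neither the delay nor its size can be assumed for a new culture or reagent lot. The timing must come from the experimental bottles.

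1. Inoculate labelled, unlabelled and substrate-free bottles from one culture, with at least three per treatment. Include labelled spares, and allow extra months before primer design is due.
2. Measure headspace methane in each bottle every one to two weeks.
3. Calculate net methane by subtracting the mean substrate-free value for that date, and compare the curves.
4. Harvest each treatment during its own exponential phase, taking only active bottles. Use a shared date if the curves coincide, and separate dates if they do not. Late bottles can still provide usable labelled DNA.
5. Fractionate and sequence the DNA, and compare each organism's distribution across densities between corresponding phases.
6. Shortlist organisms that shift consistently towards higher density. Because partners can acquire label from degradation products, look for supporting evidence, such as alkane activation genes.

An absent shift in an inactive bottle is no reason to exclude an organism. Order primers only after the shortlist has been drawn from active cultures at matching growth phases.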